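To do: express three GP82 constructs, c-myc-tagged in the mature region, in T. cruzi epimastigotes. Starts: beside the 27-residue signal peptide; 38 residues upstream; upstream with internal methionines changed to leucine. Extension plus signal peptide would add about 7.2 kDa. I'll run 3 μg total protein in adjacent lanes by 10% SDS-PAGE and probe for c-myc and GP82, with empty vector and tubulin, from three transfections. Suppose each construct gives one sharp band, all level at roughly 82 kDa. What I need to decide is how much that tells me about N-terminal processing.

Level bands would be good evidence that the N-terminal extension is removed and that all three constructs yield essentially the same mature protein, as expected from signal peptide cleavage.

Could the gel hide an uncleaved form? A retained extension plus signal peptide adds 7.2 kDa, nearly 9% of the apparent mass. On a 10% gel that is roughly a couple of millimetres, readily seen with sharp bands in adjacent, lightly loaded lanes. The signal peptide alone, about 3 kDa, would be harder to resolve, but the comparison does not depend on that. Even if nothing were cleaved, the extended protein should run about 4 kDa above the short one.

The leucine construct makes the result informative, since it cannot produce the shorter protein by starting at an internal methionine. The c-myc tag lies in the mature region, so it detects cleaved and uncleaved forms alike and distinguishes them from endogenous GP82.

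I can conclude that the bulk of the detectable protein is processed despite the extension, although the gel does not identify the exact cleavage residue.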